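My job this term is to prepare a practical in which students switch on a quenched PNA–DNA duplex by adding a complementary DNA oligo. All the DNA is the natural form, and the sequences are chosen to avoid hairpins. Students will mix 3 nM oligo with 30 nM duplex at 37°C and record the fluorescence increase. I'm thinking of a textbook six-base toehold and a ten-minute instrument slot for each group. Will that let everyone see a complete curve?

The fluorescence appears when the added oligo binds the exposed PNA bases, works its way through the duplex and releases the resident DNA, separating dye from quencher. With duplex in tenfold excess, the oligo is consumed approximately exponentially. The brightness at any moment therefore reflects both how much oligo went in and how far the reaction has progressed.

The textbook toehold comes from all-DNA reactions at room temperature, whose rates level off around six bases. PNA–DNA displacement at 37°C, in the unstructured family of sequences I can take guidance from, is still accelerating at ten. Even there the rate constant only nears 10⁵ M⁻¹s⁻¹. With six bases and a short slot, students could decide that their probe barely works when it simply hasn't finished.

I'll therefore start with ten bases, perfectly matched to the oligo. If I need a shorter PNA, I can remove four duplex pairs with little change in rate.

Next comes the timetable. Reaching 90% takes 2.3/(kC), with k the rate constant and C the duplex concentration. At 30 nM, that is about 13 minutes for 10⁵ M⁻¹s⁻¹ and 43 minutes for 3 × 10⁴ M⁻¹s⁻¹. Neither fits my proposed slot.

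Our sequence and buffer could shift those times, so I'll rehearse before writing the handout. I'll warm four portions of duplex to 37°C in the class buffer. Three will receive oligos pairing with six, eight or ten toehold bases, and the fourth will receive buffer alone. I'll follow them for at least an hour, longer if any is still rising, then subtract the buffer trace and note the time to 90% of each plateau.

The class gets the ten-base version unless a shorter one proves just as fast, and the recording period will extend comfortably beyond its measured time. I'm booking an hour on the plate reader so that all groups can run together.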